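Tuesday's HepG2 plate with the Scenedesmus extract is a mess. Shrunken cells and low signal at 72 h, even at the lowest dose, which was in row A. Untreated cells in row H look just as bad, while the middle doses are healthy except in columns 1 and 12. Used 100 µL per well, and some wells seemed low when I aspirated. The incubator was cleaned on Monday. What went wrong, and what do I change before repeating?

This is almost certainly evaporation from the outer wells, which concentrated the medium and shrank the cells. The damage follows the perimeter regardless of dose, and the wells were low. Most likely the water pan was left empty or out after Monday's cleaning, with a poorly seated door seal the next suspect.

1. Check the pan, refill it with warm sterile water, inspect the seal and any access port plug, and let humidity recover overnight.
2. Fill the 36 outer wells with 200 µL of sterile PBS and use only the inner 60 for cells.
3. Increase the culture volume to 150 to 200 µL, keeping extract and vehicle concentrations the same.
4. Spread controls and doses across the plate so position can't mimic a dose effect, and keep it away from the door.

To confirm the fix, leave a spare plate with 100 µL per well for 72 hours and compare corner and centre volumes. You can run this alongside the repeat. If the edges lose more than about 10%, use a breathable seal, a vented humidified box or another incubator.

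Don't fit an IC50 to Tuesday's plate, since both the controls and the lowest dose are compromised. Warn anyone else who has had plates in there since Monday.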